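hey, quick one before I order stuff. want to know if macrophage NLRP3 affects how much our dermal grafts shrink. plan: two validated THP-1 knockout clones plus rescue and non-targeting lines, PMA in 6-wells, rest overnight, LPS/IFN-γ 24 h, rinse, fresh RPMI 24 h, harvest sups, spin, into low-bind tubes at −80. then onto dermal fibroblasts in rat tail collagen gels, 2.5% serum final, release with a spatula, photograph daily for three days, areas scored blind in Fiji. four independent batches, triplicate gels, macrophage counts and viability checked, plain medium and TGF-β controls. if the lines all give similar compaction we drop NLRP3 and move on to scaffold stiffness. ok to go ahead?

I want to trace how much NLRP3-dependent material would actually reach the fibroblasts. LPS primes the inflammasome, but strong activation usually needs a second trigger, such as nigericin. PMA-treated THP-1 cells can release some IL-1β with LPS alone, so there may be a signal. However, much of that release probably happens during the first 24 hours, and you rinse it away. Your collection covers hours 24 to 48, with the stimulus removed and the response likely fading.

What would similar compaction mean in that case? The knockouts should differ chiefly in mature IL-1β and IL-18. If those come out in an early burst, your tubes will hold mainly the longer-lasting secretions that don't need NLRP3. You could get the same flat result whether NLRP3 is irrelevant or has a strong effect through the medium you discarded. Neither the rescue line nor the TGF-β control would separate those explanations, and this is the result that would end the project.

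Can you simply use the earlier medium? The rinse has a purpose, since LPS and IFN-γ can affect fibroblasts themselves. However, all the lines receive the same amounts, and medium containing only those agents would show how much they do alone. Measuring the cytokines would also tell you whether this stimulation engages NLRP3 enough for a fair test.

I'd go ahead with two changes. First, harvest at 24 hours as well as 48, and put both collections on gels at 2.5% serum, beside LPS/IFN-γ medium incubated cell-free for 24 hours. Second, measure IL-1β and IL-18 in both. Move on to stiffness only if the early media differ clearly between knockout and control lines and compaction still matches.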